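**Blocking cell migration is not the same as removing cells**

In Drosophila embryos, where migrating hemocytes supply collagen IV, trapping these cells in the head can do more damage than removing them, so a migration block can overstate how much nerve cord condensation depends on them. Without hemocytes, the cord shortens less than normal. With hemocytes trapped by dominant-negative Rac, shortening can almost stop, and the gut can herniate and the cord deform. The evidence for herniation and deformation is qualitative.

Collagen assembly causes part of the extra condensation defect. Trapping concentrates collagen in the head, and the steeper head-to-tail gradient may be what does the harm. Crowding or altered signaling might also disturb the gut, which could then obstruct the cord.

To assess dependence, use hemocyte-free srp^AS embryos, confirming that the cells are absent from the head as well as the cord. This avoids the herniation, at the cost of crossing the mutation into your marker line. Removal eliminates all hemocyte functions together, so it does not isolate collagen's contribution and shouldn't be assumed to give an unbiased estimate.

If you trap hemocytes, coexpress dominant-negative Col4α1 G552D to test whether their collagen adds to the defect. It partly restores condensation, but serves only as a diagnostic because it severely impairs condensation on its own. Match UAS transgene numbers between groups, since a second transgene could weaken the migration block.

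The extra damage occurs with RacN17 driven by Sn-Gal4 while new matrix is assembling. Whether other migration blocks or tissues behave alike isn't established. The general principle is that immobilized cells can keep secreting and signaling, and their absence from one site comes with an excess at another. Trapping could even understate a requirement if their product still diffuses to its target. In a similar system, add a verified removal group by default and inspect where the blocked cells collect.

To find out whether blocking can replace removal, image about ten age-matched embryos each from control, blocked and cell-free groups, scoring cell location, your readout and tissue damage. If blocking matches removal, either serves for that readout. If blocking is worse, use removal. If removal is worse, look for escaping cells, action at a distance or side effects of removal.

Blocking migration still correctly shows that hemocytes affect condensation. Choose it when you are asking whether cell dispersal or matrix placement matters. When you are asking how much the process depends on the cells, include a verified cell-free group instead of relying on the block alone.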